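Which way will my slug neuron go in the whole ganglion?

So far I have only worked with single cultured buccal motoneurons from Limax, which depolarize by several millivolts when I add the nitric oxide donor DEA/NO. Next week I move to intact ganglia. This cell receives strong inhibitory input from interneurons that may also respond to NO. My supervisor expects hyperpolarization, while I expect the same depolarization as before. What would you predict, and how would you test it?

If nearby cells release NO continuously, I would predict a smaller depolarization, possibly none. Your cultured neuron has lost the NO that normally surrounds it. In the ganglion, that background may have used up the available response before you add anything. This is known as occlusion.

The inhibitory wiring does not establish a reversal, either. A donor can increase excitatory and inhibitory events together while the baseline stays put.

Start by finding out whether cells near yours contain NO synthase. They do not have to be presynaptic.

Then plan around one main question: does your present dose work in a ganglion that cannot make NO? Put some ganglia in 1 mM L-NAME with 100 µM 7-nitroindazole for one to two hours before recording, and hold others in vehicle just as long. Those conditions come from snails, so for slugs, try different durations until any restored response reaches a plateau.

Use exactly the DEA/NO concentration that you use in culture. It releases NO spontaneously, so the enzyme block will not stop it. For every cell, compute response = potential after − potential before, reading between spikes at consistent times such as 30 seconds and 3 minutes. Compare inhibited ganglia directly with vehicle ganglia. A weak vehicle response, together with an inhibited response approaching the culture value, favors occlusion.

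As a cross-check, removing a steady depolarizing signal should leave the cell more negative. Look for that after inhibition and, separately, with an NO scavenger.

Should the response fail to return, investigate residual synthesis, drug penetration, your supervisor's opposing inputs, and changes acquired in culture. Do not count on cadmium or low calcium to sort these out, since both can reduce NO production and shut down calcium-activated potassium channels that NO acts on.

My prediction rests on sparse evidence without direct NO measurements. If release in your ganglia is weak, sporadic or washed away, the donor may work well even in vehicle.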